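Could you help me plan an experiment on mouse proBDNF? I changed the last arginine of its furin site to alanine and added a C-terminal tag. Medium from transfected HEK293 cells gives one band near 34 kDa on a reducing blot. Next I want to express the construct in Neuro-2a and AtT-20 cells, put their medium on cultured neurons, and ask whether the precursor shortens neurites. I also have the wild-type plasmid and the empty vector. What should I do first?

First find out what Neuro-2a and AtT-20 actually secrete. Your blot shows resistance to the proteases of HEK293, but other lines may cut elsewhere. The human GDF15 site mutant R193A, for example, resists processing in SW480 yet yields mature-sized protein in Caco-2. How often other proteins escape is unknown, so check yours directly.

1. Scan all of proBDNF, including the mature domain, for two arginines separated by two residues. Each hit is only a candidate, because folding may bury it.

2. Predict each product at 0.11 kDa per residue, plus tag and glycans, and check that it keeps the tag. A cut near the normal site could look just like mature BDNF.

3. Transfect empty vector, wild type and mutant into both new lines, with HEK293 alongside as the working reference. This comparison matters most.

4. Run conditioned medium on reducing gels and probe for the tag, which excludes endogenous BDNF. Lysates can miss cleavage that happens during or after secretion.

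5. From unsaturated bands, calculate the processed fraction as mature / (mature + precursor). Compare mutant with wild type within each line, since baseline processing varies. Precursor held in the extracellular matrix can inflate the value.

6. If the mutant yields a mature-sized band, apply a convertase inhibitor and a metalloproteinase inhibitor in separate wells. Test any suspected backup site with a double mutant, confirming that it is still secreted, or identify the fragment's N-terminus.

7. Treat your neurons with medium in which mature protein is negligible. If neither line provides that, stay with HEK293 or redesign the construct.

Without these checks, you could credit proBDNF with a change in neurite length that mature BDNF caused.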